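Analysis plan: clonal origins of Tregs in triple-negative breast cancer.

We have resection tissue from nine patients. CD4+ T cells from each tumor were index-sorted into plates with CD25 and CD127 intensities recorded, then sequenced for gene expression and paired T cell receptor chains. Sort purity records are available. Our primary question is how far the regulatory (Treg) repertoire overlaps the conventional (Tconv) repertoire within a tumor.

The usual first move is to call CD25+CD127-low cells Tregs and everything else Tconv. We will avoid this blood convention because CD25+CD127+ cells in breast tumors can carry an activated Treg program and many Treg clones. Including them in Tconv could create overlap where CD25-negative cells share nothing with Tregs.

1. We will separate CD25-negative cells of any CD127 level, CD25+CD127-low cells and CD25+CD127+ cells. This choice matters most. The double-positive cells will be labeled provisionally Treg-like and retained, since discarding them would hide a possible intermediate.

2. Because that label rests on limited evidence, we will test it against both other populations in each tumor. We expect FOXP3, CTLA4, CCR8, LAYN, TNFRSF4 and TNFRSF9 to distinguish these cells from Tconv, though not necessarily from Tregs. IL7R should be detectable but lower than in Tconv. High CD40LG, TCF7 and ANXA1 without the Treg program would favor conventional identity. We will inspect individual cells, since averages can conceal a mixture.

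3. Within the CD25+CD127-low gate, we will flag cells with little FOXP3 and high CXCL13, PDCD1 and IFNG as uncertain.

4. For each patient, we will compute the three pairwise Morisita–Horn similarities, 2Σxy/(Σx² + Σy²), where x and y are each clone's frequencies in the populations compared.

5. We will list clones present in all three populations and sum the within-Treg frequencies of clones shared with each other population.

6. We will compare sharing with measured impurity. Contamination of 1–3% can explain a clone that dominates one gate but is rare in another.

7. Only as a sensitivity analysis, we will merge the double-positive cells with Tconv and recalculate overlap.

We will make no claim about suppression or the direction of conversion, which these measurements cannot establish.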